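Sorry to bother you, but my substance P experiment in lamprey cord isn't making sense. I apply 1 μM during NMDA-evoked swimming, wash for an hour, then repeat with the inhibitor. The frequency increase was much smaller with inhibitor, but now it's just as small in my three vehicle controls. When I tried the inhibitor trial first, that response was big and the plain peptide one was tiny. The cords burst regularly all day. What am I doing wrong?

Your technique is probably fine, but the first application is still affecting the second. In lamprey cord, about ten minutes of 1 μM substance P can raise NMDA-evoked burst frequency for 24 hours or more, so an hour's wash won't reset it. Your vehicle controls and reversed order both show that whichever trial comes first gets the big response.

Look in your existing recordings at the absolute frequency just before each application. If it is still elevated before the second, the lasting potentiation has left little room for another increase, which is my best bet. If it has returned to baseline, receptor desensitization is more likely. Rundown is unlikely with such regular bursting, but you can check by giving one cord its first application late in the day.

For either of the main causes, give each piece of cord substance P only once. Cut two pieces per animal, keep them in separate chambers, and assign one to inhibitor and one to vehicle, alternating which gets the rostral piece. Wait until the NMDA rhythm has been stable for at least 30 minutes, since early drift can resemble potentiation. Preincubate for 30 to 60 minutes, depending on the inhibitor, apply 1 μM substance P for ten minutes, and follow the wash for at least two to three hours at constant NMDA concentration and temperature.

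Compare early and late increases separately, because induction and maintenance have different mechanisms and your inhibitor might affect only one. Start with six to eight animals, analyzed as pairs, and include some pieces given inhibitor alone. Aim for similar starting frequencies, as slower cords tend to show larger increases. If you must repeat within a piece, try 10 to 100 nM, where effects are more reversible, and first show that two vehicle trials match.

Your first applications are still usable as unpaired data. The big response with inhibitor present already suggests that it doesn't block the initial increase at that dose.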